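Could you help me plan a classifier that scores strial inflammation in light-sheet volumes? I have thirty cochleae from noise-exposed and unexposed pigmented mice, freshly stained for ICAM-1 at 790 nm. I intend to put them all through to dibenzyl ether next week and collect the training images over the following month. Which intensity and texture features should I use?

Start with mean strial intensity, positive volume fraction and local variance, but change the preparation first, or all three may encode storage time. A week or two in dibenzyl ether brings on nonspecific strial fluorescence at 647 and especially 790 nm. It can surpass true staining while the dye remains intact, and your model could score it as inflammation. Shuffling acquisition order will not remove it.

1. Test one ear in ethyl cinnamate, where background stays steady for several weeks. Confirm that ICAM-1 is visible through the remaining pigment.
2. To clear, give an hour each in 20, 40, 60, 80 and 100% ethanol, fresh 100% overnight, then ethyl cinnamate at least overnight. Store dark at room temperature. Avoid rocking, which can rupture the organ of Corti.
3. If pigment hides the target, clear separate dibenzyl ether batches and scan each within a week.
4. These windows are approximate, so include no-primary ears throughout. Check that their strial intensity stays flat over storage time before training, then validate on held-out mice.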